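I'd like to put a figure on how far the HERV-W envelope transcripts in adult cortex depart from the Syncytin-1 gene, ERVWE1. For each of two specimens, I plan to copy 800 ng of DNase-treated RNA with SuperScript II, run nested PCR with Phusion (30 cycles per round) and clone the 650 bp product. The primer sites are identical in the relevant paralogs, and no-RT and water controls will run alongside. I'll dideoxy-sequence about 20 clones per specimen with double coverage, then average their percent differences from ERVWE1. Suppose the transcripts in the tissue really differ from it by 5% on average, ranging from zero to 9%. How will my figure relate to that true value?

Let's start with the size of the signal: 5% of 650 bp is about 32 differences per clone. Against that we set the errors we introduce. SuperScript II miscopies roughly one base in 15,000, or 0.04 changes per clone. Phusion makes roughly one error per million bases per doubling, and even granting 60 full doublings, which the plateau prevents, that adds another 0.04. Double coverage removes most reading errors. Together we add around 0.01 percentage points, and we would need dozens of times more to notice.

Next we ask what runs out. Both PCR rounds will probably reach plateau, where unfinished strands can prime on other paralogs and full strands reanneal as heteroduplexes that the bacteria may repair in patches. Reverse transcriptase can switch templates too, so a sizeable share of our clones could be mosaics. But swapping aligned segments only moves differences between molecules. If we cross a 0% sequence with an 8% sequence at the midpoint, we get products near 4%, and the pool's average is unchanged. Shifting it would take a consistent preference for or against ERVWE1 bases, and with identical primer sites and similar length and composition, we expect little.

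Could we start with too few molecules? Our 800 ng represents several tens of thousands of cells, so even one transcript per hundred cells supplies hundreds of templates. The tighter bottleneck is picking 20 clones. With a spread of roughly 3 percentage points between transcripts, we get a standard error near 0.7 per specimen, or 0.5 for both together.

So, with clean controls, our figure should be an essentially unbiased estimate of the true 5%, usually landing between about 4% and 6%. We can trust that average, although mosaics may narrow the apparent range and individual clones should not be taken as intact transcripts of particular loci.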